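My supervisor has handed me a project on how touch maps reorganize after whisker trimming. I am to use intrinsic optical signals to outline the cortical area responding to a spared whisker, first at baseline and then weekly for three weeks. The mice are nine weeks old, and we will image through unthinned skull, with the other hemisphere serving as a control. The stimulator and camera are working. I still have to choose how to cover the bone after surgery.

My result will be an area, so a hidden patch of cortex could make a response look smaller or shift its apparent center. A patch on the control side would damage the comparison too.

I would ordinarily reach for superglue or clear methacrylate. Both start setting while I work, however, and can leave bubbles and drying blemishes that I can never get out. NOA61 optical adhesive waits for ultraviolet light. Being able to repair the layer before committing to it decides the matter for me.

Should I clear the bone as well? Urea-ethanol with detergent looks excellent initially but usually deteriorates over weeks, which I could mistake for a shrinking map. EDTA is unlikely to show me more vessels. I will use neither.

Before surgery, I will find my lamp's curing time on a spare drop. I will then glue the plate onto clean, dry skull, outside the viewing area, and give it ten minutes to dry. A small bead of NOA61 goes in the middle only, so it cannot climb the rim. Once that is free of bubbles, I will ease down a 10 mm coverslip of 0.15 mm thickness and fill the gaps with a fine tool without smearing the top.

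Next comes the part I must not rush. I will examine the whole field under the dissecting scope and work out every last bubble. Only then will I shield the eyes and cure, expecting two to five minutes at 310–330 nm and stopping once it is solid to limit heat. A cap goes on before the outer cement and stays on between recordings.

The evidence is thin and laboratories disagree, so I will follow an untrimmed pilot mouse from surgery day onward. Each week I will calculate obscured area over window area, then mask the rim and defects in a 530 nm image and use Otsu thresholding to obtain the vessel percentage. If that falls, I must consider clouding before claiming plasticity.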